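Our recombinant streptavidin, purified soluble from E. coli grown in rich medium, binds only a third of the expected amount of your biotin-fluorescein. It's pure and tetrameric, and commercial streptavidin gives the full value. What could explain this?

Most likely, about two thirds of the sites already contain biotin. Rich medium supplies it, E. coli makes its own, and soluble streptavidin holds on to it throughout purification. The protein still looks pure and tetrameric.

To check, heat samples in SDS buffer across roughly 60 to 95 °C and run a gel, alongside commercial streptavidin with and without biotin. Bound biotin stabilises the tetramer, so yours should survive higher temperatures than the empty control.

Dialysis won't remove it, and stripping requires harsh conditions, such as repeated dialysis against 6 M guanidine hydrochloride at pH 1.5, followed by refolding. I'd make a new batch from inclusion bodies instead. Express at 37 °C, wash the pellet thoroughly, dissolve it in that acidic guanidine, dilute rapidly into cold PBS and isolate the tetramer. If you need soluble expression, biotin-free minimal medium helps, although some sites will still be occupied.

If the gel suggests empty protein, check the concentration next. Use A280 with your construct's extinction coefficient, count one site per monomer, and look at A260 for nucleic acid inflating the reading. Finally, some sites could be misfolded or slow to fill, particularly if your construct retains long terminal extensions. Repeat the titration with overnight incubation. A higher endpoint means slow access, while an unchanged one makes refolding the best next step.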